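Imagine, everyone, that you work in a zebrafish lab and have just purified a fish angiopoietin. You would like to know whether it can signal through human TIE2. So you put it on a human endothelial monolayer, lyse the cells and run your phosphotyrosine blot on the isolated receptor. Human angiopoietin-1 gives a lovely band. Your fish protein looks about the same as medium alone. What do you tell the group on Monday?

Tell them you don't know yet. A feeble ligand may switch on TIE2 only in little spots where cells touch, and you have just blended those spots with all the idle receptor. Your lovely control proves only that you can see strong agonists. Before blaming the species gap, stain an intact, confluent monolayer for phosphorylated and total TIE2. Trace the junctions without peeking at the phospho channel, subtract background, and divide phospho by total. If that ratio consistently beats vehicle across three or more independent experiments, your protein is active.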